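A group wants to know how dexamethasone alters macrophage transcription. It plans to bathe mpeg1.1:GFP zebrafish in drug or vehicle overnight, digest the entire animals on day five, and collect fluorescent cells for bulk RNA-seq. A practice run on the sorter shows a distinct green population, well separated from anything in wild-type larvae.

Most people would first tighten the GFP gate, discard autofluorescent events and reanalyze the sample for purity.

**1. Why is that insufficient?**

Those steps only establish that the cells make GFP. Five-day larvae already have dendritic-like cells, metaphocytes, NK-like cells and neutrophils with their own *mpeg1.1* expression. A steroid that changes their proportions could appear to switch macrophage genes on or off.

**2. What should go into the collection tube?**

The group should take live singlets that also express an independent macrophage reporter, such as red *mfap4*, preferably rejecting cells with a separate neutrophil label. An activation reporter such as *irg1/acod1* is unsuitable, because it can miss about half of responding macrophages.

**3. How will they know it worked?**

Success is not assured, especially against dendritic-like cells. They should assay *flt3*, *cldnh*, *eomesa*, *gata3*, *lyz* and *rbp4* by qPCR, expecting less in double positives than in GFP-only or total GFP samples. Before settling the gates, they should count leftover contaminants by in situ hybridization and look for discarded macrophage subsets.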